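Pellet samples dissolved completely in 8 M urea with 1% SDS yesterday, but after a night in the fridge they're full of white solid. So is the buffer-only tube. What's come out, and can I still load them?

That's SDS, urea or both coming out in the cold, and yes, you can still load them. SDS precipitates readily in the fridge, and 8 M urea is near its solubility limit at 4 °C. The buffer-only tube shows that you don't need protein to explain the solid.

Warm the tubes to 25 to 30 °C for 10 to 15 minutes, mixing until they are completely clear. If crystals linger, give them a few minutes at 37 °C or add your loading buffer, since the dilution helps. Redissolve everything before taking an aliquot, or the amount of protein you load will be unreliable. Don't boil them, because hot urea produces cyanate, which carbamylates proteins.

Spin briefly at room temperature and load as usual. If a sample stays cloudy after the blank has cleared, sonicate it in short bursts with a little more buffer and adjust the loading volume to match.

In future, freeze single-use aliquots at -80 °C. They will also need warming and mixing, but they keep much better.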